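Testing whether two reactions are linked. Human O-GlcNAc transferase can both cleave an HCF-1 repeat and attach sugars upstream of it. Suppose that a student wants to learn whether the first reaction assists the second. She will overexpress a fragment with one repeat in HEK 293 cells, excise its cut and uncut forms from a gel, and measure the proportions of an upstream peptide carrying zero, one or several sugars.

The customary control replaces the cleavage-site glutamate, but even conservative replacements depress upstream glycosylation, probably by trapping the transferase. Cleavage then appears important, although its loss alone has little effect. A sound control preserves glutamate 10 and disables docking through alanine substitutions at repeat threonines 17, 19, 21 and 22. Express this mutant and a complete recognition-sequence deletion at levels matching wild type, confirm that both remain uncut, and compare their glycoform proportions with both wild-type bands. Where the proportions agree, conclude that cleavage contributes little to that peptide's glycosylation.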